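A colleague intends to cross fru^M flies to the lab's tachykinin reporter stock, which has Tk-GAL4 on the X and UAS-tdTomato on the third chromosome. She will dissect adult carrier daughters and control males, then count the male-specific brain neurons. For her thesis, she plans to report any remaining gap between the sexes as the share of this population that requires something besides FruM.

The cross needs changing before a gap can be read that way. Her daughters will be fru^M/+, in which this labeled population is incomplete. Females with fru^M over the fru^4-40 deficiency reach the male count, so she would be reporting a limit of her chosen genotype as a limit of FruM. Why the genotypes differ is unexplained, and the uncounted cells could be either missing or too dim.

She should recombine her tdTomato insertion with fru^4-40 and cross that stock to fru^M. The original daughters should remain as their own group, alongside females without fru^M. Males should include +/+, +/fru^4-40 and fru^M/fru^4-40 to reveal effects of the alleles. All groups need the same labeling tools, with counts made per hemibrain.

Adding fru^FLP to sharpen the pattern would alter the genotype, since the limited evidence shows it behaving as a hypomorph. Adding another cell type would require comparing both female genotypes with males again, because the shortfall is established only here.

I recommend proceeding with fru^M/fru^4-40 females as the test group.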